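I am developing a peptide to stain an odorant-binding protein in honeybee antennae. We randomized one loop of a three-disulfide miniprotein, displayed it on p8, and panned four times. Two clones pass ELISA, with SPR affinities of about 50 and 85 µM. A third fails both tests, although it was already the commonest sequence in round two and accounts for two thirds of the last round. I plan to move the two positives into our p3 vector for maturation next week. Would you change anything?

Keep the third clone alongside your 50 µM binder. With hits this weak, multivalent panning can detect binding that your assays miss, and that clone might mature furthest. This is not assured, so try competing its phage with a confirmed peptide, and select a pool of its single-site NNK mutants, sparing the cysteines. Discard it if recovery and residue preferences are the same without the bee protein. Above all, postpone p3, where weak binders can disappear. Hold the selected loop constant, fully randomize the other loops in separate p8 libraries, and transfer the improved clones afterward.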